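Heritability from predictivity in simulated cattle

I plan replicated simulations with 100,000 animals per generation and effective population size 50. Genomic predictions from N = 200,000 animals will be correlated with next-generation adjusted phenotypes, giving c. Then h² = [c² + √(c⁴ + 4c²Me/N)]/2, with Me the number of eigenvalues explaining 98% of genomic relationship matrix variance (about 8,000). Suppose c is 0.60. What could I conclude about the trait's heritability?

The formula combines two relationships: squared predictivity equals heritability times reliability, and reliability is approximately Nh²/(Nh² + Me). Here c² is 0.36 and Me/N is 0.04, so h² = [0.36 + √(0.1296 + 0.0576)]/2, which is 0.396. The implied reliability is about 0.91.

The least firmly defined input is Me, since eigenvalue counts and formulas based on effective population size and genome length can differ severalfold. Its influence depends on how large it is relative to Nh², which is about 80,000 here, or ten times your Me. Halving Me to 4,000 gives a heritability of 0.38, and doubling it to 16,000 gives 0.43. Even reducing it to zero would only lower the estimate to 0.36. With so many training animals in a population of such small effective size, the predictions are already close to the true breeding values, and Me supplies only a small correction. Choosing another reasonable approximation would leave your conclusion intact.

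Sampling error is smaller still. If you validate on all 100,000 animals in the next generation, the standard error of c is roughly 0.002 when they are treated as independent. Relatedness will raise that somewhat, and your replicates will show the actual spread.

You could conclude that the trait is moderately heritable, with a narrow-sense heritability of about 0.40, good to within a few hundredths.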